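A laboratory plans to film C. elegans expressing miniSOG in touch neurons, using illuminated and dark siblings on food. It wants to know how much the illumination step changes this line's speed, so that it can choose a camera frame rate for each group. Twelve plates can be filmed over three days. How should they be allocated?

The control here carries an active ingredient of the treatment. Such controls can hide part of an effect, as when immune cells drift outward in supposedly uniform attractant, possibly because their gel adsorbs it, and subtracting the drift understates their steering. Likewise, miniSOG can slow unlit worms, making touch neurons seem dispensable. Laboratories differ on this, so anyone judging those neurons' role should check dark carriers against transgene-free animals.

That error requires a claim about the neurons' whole contribution, however. This laboratory wants only the change produced by illuminating these particular worms. Any slowness in darkness belongs in its baseline.

The sibling comparison is therefore right. Film two illuminated and two dark plates daily, in random order. Estimate the speed difference with plates as replicates, allowing for day, and set each frame rate from that group's speed.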